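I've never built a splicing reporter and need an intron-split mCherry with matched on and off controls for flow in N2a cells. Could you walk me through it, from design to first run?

I'd put a short, proven intron into mCherry and make both controls from that plasmid. Use a CAG or EF1a promoter, with a separate EGFP cassette on the same backbone to mark transfected cells.

The 133 bp chimeric intron from pCI is a good default. Insert it near the middle of mCherry, between AG and G, using synonymous changes if needed. Check that retention introduces an in-frame stop. If you're studying a particular intron, use that instead, though it may need its native exon context.

Order synthetic fragments, clone by Gibson assembly, and sequence these three plasmids in full:

- The reporter contains the intact intron.
- The on control lacks the intron, exactly matching the spliced product.
- The off control keeps the intron, with its donor GT changed to AC and its acceptor AG destroyed. Change both donor bases, because with consensus flanks like these, a donor with just one change can still splice enough to light up many transfected cells.

Make endotoxin-free preps, then run the experiment in triplicate:

- Seed about 75,000 N2a cells per well in a 24-well plate, aiming for 70% confluence the next day.
- Transfect each well with 500 ng DNA, 1 µL P3000 and 1.5 µL Lipofectamine 3000. Include mock, EGFP-only and mCherry-only wells for gating and compensation.
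- At 48 hours, detach gently, resuspend in 300 µL PBS with 2% FBS, 2 mM EDTA and DAPI, and strain.
- Read EGFP with the 488 nm laser and a 530/30 filter, and mCherry with 561 nm and 610/20. Keep the on control on scale and collect 10,000 live, single, green cells.

Compare median mCherry/EGFP ratios within the same moderate EGFP window. Expect the off control near background and the reporter near the on control, or above it, since introns can boost expression.

Save a parallel well for RT-PCR across the intron and sequence the product. This also reveals retention if the reporter is dim, or cryptic splicing if the off control glows, either of which warrants trying another insertion site. Include DNase treatment and a no-RT control, because plasmid looks exactly like unspliced RNA.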